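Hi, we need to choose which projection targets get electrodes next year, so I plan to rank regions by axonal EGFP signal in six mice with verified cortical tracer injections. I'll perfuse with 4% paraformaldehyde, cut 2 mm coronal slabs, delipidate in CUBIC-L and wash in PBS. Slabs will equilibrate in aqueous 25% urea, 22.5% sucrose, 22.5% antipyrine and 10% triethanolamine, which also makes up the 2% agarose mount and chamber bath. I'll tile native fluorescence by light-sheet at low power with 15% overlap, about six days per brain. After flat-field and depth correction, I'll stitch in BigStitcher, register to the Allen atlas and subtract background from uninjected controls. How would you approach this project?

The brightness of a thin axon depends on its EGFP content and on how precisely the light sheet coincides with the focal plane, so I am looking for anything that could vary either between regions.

The optics look reasonably controlled, since tissue, agarose and bath share one solution and the slabs are only 2 mm thick. But will the amount of fluorescent EGFP stay constant? Your last region is recorded about six days after your first. Throughout that time, protein that cannot be replaced sits in concentrated clearing solution with no antifade. Low power limits bleaching, but it does nothing about fading that occurs simply on standing.

I cannot predict the rate, but even a small daily loss would accumulate, and acquisition order follows anatomy. Late regions could therefore look sparsely innervated in every mouse. Your spatial corrections would not catch this, and uninjected brains have no EGFP to reveal it.

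I would proceed with two precautions. First, I would include an antifade in the matching solution, mount and bath. The one I would use, which limited experimental evidence suggests partly protects GFP, is EDTP (Quadrol) at 1% by weight. Second, I would run neighbouring spare slabs with and without it through the six-day schedule, reimaging the same axon fields, to confirm the benefit and correct any remaining loss by acquisition time before ranking.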